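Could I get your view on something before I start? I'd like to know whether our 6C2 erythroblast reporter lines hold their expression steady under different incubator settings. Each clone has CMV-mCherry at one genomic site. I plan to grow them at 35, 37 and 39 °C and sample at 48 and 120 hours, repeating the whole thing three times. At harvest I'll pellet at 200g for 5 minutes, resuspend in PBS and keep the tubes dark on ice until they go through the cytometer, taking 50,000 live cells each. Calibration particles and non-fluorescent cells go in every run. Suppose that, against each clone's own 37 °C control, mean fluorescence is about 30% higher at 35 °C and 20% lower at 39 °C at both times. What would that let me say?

mCherry is a stable protein, so the brightness of a cell reflects how fast it is made and matures, balanced mostly against dilution by division. Temperature can act on all of these. Could it also alter the measurement itself? All your samples are read from ice in the same buffer, so the fluorophore is compared under the same conditions, and the particles and non-fluorescent cells cover instrument drift and background. Comparing each clone with itself also accounts for baseline differences between insertion sites.

So, provided the three repeats agree, you could say that these lines do not hold their reporter level steady across incubator settings. It rises about 30% at 35 °C and falls about 20% at 39 °C, with the shift established by 48 hours and still there at 120. That describes fluorescent protein per cell and leaves the mechanism open, since growth rate could contribute as well as CMV activity. In practice, keep the temperature tightly matched whenever you compare these lines.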